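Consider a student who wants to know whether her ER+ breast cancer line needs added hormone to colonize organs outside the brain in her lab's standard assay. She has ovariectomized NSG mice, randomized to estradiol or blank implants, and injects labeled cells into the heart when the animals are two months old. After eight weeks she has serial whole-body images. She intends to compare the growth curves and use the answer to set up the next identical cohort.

Should she trust that comparison? Yes, and here is how she should make it. She draws a body region that excludes the head, checks that the signal climbs above a tumor-free animal's background, and compares growth between groups, treating each mouse as one replicate. She confirms the sites in excised organs. If substantial growth occurs only with estradiol, she supplements the next cohort.

You may remember that this reasoning can fail. It fails when we take a hormone requirement measured in young animals and apply it to animals past their first year. Those older hosts can sustain ER+ metastases in the body as well as the brain without a supplement, whether or not they have ovaries. With them, we would prepare for heavy systemic disease.

Now look at her calendar. Her mice are about four months old when she finishes, and the next cohort will be the same. Aging enters neither the measurement nor the prediction. The ordinary two-group comparison answers her question, and she can act on it.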